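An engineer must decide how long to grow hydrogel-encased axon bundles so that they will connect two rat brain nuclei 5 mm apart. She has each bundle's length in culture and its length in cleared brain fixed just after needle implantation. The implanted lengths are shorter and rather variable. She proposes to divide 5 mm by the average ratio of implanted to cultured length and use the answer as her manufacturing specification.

Write the observed length as L = s(L₀ − D − R), where L₀ is cultured length, D is shortening during descent, R is shortening during release, and s is the scaling from tissue processing. Immediate fixation excludes later degeneration.

Retracting over a stationary plunger minimises R but leaves D untouched. D arises because advancing an open bore, even one of 420 µm, can force brain against the graft. It represents disrupted architecture, which extra length cannot repair. Removing D requires a closed tip, while release requires an open one. Hence the closure must break at depth.

To make one, heat-seal closely fitting polymer tubing, leave 0.5 mm of seal, and slit that axially three times. Verify in gel that it opens only when pulled. Sleeve the loaded needle aseptically, descend, fix the needle, and pull the sleeve until it splits. Then retract both over the held plunger.

If D and R vanish, L/s should approach L₀. Evidence for this is sparse, so test that prediction in cleared thick slabs before specifying a length.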